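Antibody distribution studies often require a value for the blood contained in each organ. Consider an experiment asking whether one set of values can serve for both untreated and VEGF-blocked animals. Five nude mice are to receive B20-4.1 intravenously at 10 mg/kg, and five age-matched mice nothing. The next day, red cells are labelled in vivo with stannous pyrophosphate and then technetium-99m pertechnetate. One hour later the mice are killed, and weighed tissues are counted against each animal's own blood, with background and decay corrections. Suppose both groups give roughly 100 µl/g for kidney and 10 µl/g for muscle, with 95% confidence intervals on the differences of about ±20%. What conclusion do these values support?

Let's follow the technetium. We first load the red cells with stannous ion, then inject pertechnetate, which enters them, is reduced and binds mainly to haemoglobin. Whatever escapes can stay in plasma, enter interstitial fluid, collect in thyroid and stomach, or leave through the kidneys. We finally divide counts per gram of tissue by counts per microlitre of blood.

Could B20-4.1 disturb that labelling? An antibody that sequesters VEGF has no obvious route to altering tin uptake or haemoglobin binding within a day. And if one mouse simply has less label in its red cells, its own blood sample cancels the difference. We only get a bias if appreciable label sits outside the circulation. That would inflate the values, and to hide a real fall in blood volume it would have to compensate in both kidney, which excretes tracer, and muscle, which does not. Muscle is a useful check: with interstitial fluid at roughly 100 µl/g, a large free fraction would push us well above 10 µl/g. Some excreted label may raise the kidney value in both groups, but treatment-specific masking is unlikely.

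Next we cut out the organs, where some blood drains away, and convert red cell counts into whole blood, although small vessels have a lower haematocrit than our blood sample. Both steps affect the absolute numbers. To spoil the comparison they would have to differ between groups by something like a fifth, which is unlikely with the same dissection after only one day of treatment.

So we can reasonably use one set of values, about 100 µl/g for kidney and 10 µl/g for muscle, for untreated mice and those given this dose a day earlier. The data argue against changes much beyond 20%, while allowing smaller ones. We should not extend that conclusion to tumours, prolonged treatment or vascular permeability.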